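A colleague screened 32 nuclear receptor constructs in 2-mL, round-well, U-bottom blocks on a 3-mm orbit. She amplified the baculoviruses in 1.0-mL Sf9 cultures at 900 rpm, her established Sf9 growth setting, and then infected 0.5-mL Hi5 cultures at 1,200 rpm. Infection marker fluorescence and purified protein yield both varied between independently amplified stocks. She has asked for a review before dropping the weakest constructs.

The amplification should be repeated at 1,200 rpm before anything is dropped. The Hi5 stage was set appropriately, but Sf9 need that speed too once they are infected. They swell, and settling velocity increases with diameter squared, so a setting established during healthy growth can leave them on the bottom while they make virus. At 900 rpm, orbital acceleration is only a little over half that at 1,200. Uneven stocks would explain why fluorescence varied along with yield.

She can check this by sampling the upper liquid of swollen cultures as soon as the shaker stops, then resuspending and sampling again. More cells in the second sample means they had settled. She should do this at both speeds and also check viability and seal dryness, since the recommendation comes from one laboratory and the penalty for slower shaking has not been quantified.

She should then compare the new titers with a flask control, amplify any remaining weak stocks once more, and repeat expression. Constructs that still yield little despite good infection can be dropped.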